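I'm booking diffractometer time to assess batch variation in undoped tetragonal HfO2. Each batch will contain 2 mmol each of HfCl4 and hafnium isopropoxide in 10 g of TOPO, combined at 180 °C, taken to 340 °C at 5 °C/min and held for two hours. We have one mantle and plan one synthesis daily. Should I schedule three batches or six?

Before counting batches, notice that each spends its warm-up fully loaded. If a product's identity is settled during a shared preliminary stage, replicates can agree beautifully and all be the wrong thing.

Yours will be monoclinic rods, probably because nucleation begins on the climb from 200 °C. Six batches would tell you no more about tetragonal hafnia than three.

Change the order of operations first. Heat the TOPO by itself to 340 °C, then add the premixed dry precursors all at once, well stirred under argon, behind a shield in the hood. This produces tetragonal dots. Book one early slot to verify the phase, then run three batches and extend to six if their scatter warrants it. Use one addition temperature throughout, because 390 °C preserves the phase but makes the dots slightly smaller.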